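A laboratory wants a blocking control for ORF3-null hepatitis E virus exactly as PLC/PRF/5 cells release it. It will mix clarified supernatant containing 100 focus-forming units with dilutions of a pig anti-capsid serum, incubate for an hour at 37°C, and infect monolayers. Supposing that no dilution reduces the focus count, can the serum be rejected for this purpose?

Excess virus is the obvious worry, but 100 units is a conventional dose.

More interesting is that a reagent must reach a target that may be covered. A covering can make an active reagent look inactive, much as lysozyme added to intact bacteria probably misses poorly accessible cell wall. Here a covering is expected: PLC/PRF/5 cells release enveloped particles even without ORF3. Anyone measuring anti-capsid activity would therefore need 1% sodium deoxycholate for 2 hours at 37°C, then ultrafiltration.

Shielding misleads, however, only when the question concerns what lies beneath. This laboratory needs to block the particle as released, and a serum stopped by the membrane fails that requirement however good its antibodies are. Run the test on untreated supernatant as planned, and reject the serum as a blocking control if counts do not fall.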